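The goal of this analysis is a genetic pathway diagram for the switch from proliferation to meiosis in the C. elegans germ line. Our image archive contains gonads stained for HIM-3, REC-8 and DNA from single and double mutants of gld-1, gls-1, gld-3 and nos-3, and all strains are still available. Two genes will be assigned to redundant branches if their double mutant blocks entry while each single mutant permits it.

Deleting RNA regulators can silence a marker without preventing the transition it marks. In gld-1 gls-1, meiosis begins without detectable HIM-3, so HIM-3 scoring would support a branch assignment with a nonexistent block.

Before drawing branches, we will restain every HIM-3-negative genotype for phospho-SUN-1. Envelope staining across nuclei beyond a boundary of reduced nucleoplasmic REC-8 and crescent-shaped nuclei will establish entry. A block will require persistent nucleoplasmic REC-8 with neither meiotic morphology nor staining. Only one allele combination is known to lose HIM-3 this way, so each genotype needs its own check.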